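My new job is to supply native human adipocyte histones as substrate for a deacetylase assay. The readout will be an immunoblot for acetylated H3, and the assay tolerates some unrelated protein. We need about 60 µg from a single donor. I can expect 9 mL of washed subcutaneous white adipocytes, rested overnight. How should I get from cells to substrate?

My instinct is to collect the compartment that holds the target and then extract it. That means two selective steps in a row on a small supply. When the second can do most of the cleaning alone, the first adds little except its losses.

Acid is already selective, dissolving histones while precipitating most nonbasic proteins, and these fat-filled cells probably have little cytoplasmic protein anyway. Collecting their nuclei first can cost half to two-thirds of the yield. That estimate comes from one laboratory and has no established explanation, but such a loss would probably leave me short, in pursuit of purity I don't need.

I'll therefore homogenize the drained cells directly in 0.33 M sulfuric acid, with five Dounce strokes. No ratio is established, so I'll start with equal volumes. The oil comes off afterwards, following 10 minutes at 250 × g. Everything beneath it, pellet included, gets remixed and rotated for 2 hours at 4°C, then cleared cold at 100,000 × g for an hour. Precipitating the supernatant with 25% trichloroacetic acid should give 80–140 µg, about two-thirds histone, to wash and redissolve for the assay.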